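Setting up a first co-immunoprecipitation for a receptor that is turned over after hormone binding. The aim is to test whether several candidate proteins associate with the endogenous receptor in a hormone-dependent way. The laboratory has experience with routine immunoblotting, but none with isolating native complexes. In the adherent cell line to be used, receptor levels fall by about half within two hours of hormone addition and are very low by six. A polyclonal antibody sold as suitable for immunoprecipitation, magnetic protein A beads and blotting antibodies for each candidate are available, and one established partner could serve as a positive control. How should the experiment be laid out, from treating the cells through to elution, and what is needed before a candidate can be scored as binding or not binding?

Limit receptor loss with a short hormone treatment, without proteasome inhibitor. An inhibitor can weaken a real interaction even while improving recovery of the receptor and your positive control, though how often is unknown. Pilot the method with the established partner first.

1. Grow one 15 cm dish per condition to about 80% confluence. For a steroid hormone, use phenol red-free medium with charcoal-stripped serum for the last 48 hours.
2. Add hormone or vehicle for 30 minutes, when most receptor should remain. In the pilot, try 15, 30 and 120 minutes. Some partners benefit from inhibitor, so if you can, add a second hormone and vehicle pair pretreated with 10 µM MG-132 for one hour. A surface receptor degraded in lysosomes calls for 100 nM bafilomycin A1 in that pair instead.
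3. Rinse in cold PBS and lyse for 20 minutes on ice in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5% NP-40 and 10% glycerol, with protease and phosphatase inhibitors. Keep hormone in the treated samples' buffers throughout.
4. Spin at 16,000 g for 10 minutes, equalize protein and save 5% as input. If the receptor stays in the pellet with chromatin, add Benzonase and magnesium during lysis.
5. Rotate 1 mg of fresh lysate with 2 to 4 µg of antibody or matched IgG for three hours at 4 °C, adding 25 µl of beads for the last hour.
6. Wash four times in cold lysis buffer, changing tubes at the last wash.
7. Elute in SDS sample buffer at 70 °C for 10 minutes. A conformation-specific secondary reduces the heavy chain signal near 50 kDa.

Score binding when a candidate is clearly above IgG in three independent experiments, and judge hormone dependence relative to receptor recovered. Confirm hits by reciprocal IP or in receptor-depleted cells, since polyclonals can cross-react.

A negative requires good receptor recovery, a working positive control and candidate visible in the input. If it was obtained only with inhibitor, repeat with and without it side by side. Even then it means "not detected", so try crosslinking cells with 1 mM DSP before dismissing a transient partner.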